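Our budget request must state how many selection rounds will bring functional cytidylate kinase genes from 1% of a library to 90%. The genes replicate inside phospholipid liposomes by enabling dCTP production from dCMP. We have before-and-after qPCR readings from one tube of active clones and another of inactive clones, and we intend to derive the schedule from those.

Each round multiplies the odds by S, the ratio of active to inactive amplification, so you need about ln(9 × 99)/ln(S) rounds. However, even charged nucleotides can reach neighboring liposomes and let inactive genes replicate. Separate tubes hide this, inflating S and shortening your schedule.

Start with 30 mol% cholesterol to improve retention. Encapsulate the clones separately, combine them equally after the last thaw with DNase outside, and take S from that mixture. Inactive amplification above its solo value reveals feeding. Cholesterol's benefit is partial and thinly documented, so test your original membrane alongside.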